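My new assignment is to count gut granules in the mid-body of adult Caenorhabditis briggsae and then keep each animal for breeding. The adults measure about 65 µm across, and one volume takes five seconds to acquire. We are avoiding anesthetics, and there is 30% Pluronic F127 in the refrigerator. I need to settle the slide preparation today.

A moving worm would make me count granules twice. Adult C. elegans cover roughly 120 µm per five seconds in this gel, and even a 40 µm gap allows about 25 µm. Getting down to 1–2 µm requires squeezing them to about half their thickness.

I will therefore add 30 µm beads to cold gel, seat the coverslip on them, and release the animals within ten minutes, which C. elegans tolerates well. Labs' results differ, and I am extrapolating across species, so I will film several animals and check recovery first.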